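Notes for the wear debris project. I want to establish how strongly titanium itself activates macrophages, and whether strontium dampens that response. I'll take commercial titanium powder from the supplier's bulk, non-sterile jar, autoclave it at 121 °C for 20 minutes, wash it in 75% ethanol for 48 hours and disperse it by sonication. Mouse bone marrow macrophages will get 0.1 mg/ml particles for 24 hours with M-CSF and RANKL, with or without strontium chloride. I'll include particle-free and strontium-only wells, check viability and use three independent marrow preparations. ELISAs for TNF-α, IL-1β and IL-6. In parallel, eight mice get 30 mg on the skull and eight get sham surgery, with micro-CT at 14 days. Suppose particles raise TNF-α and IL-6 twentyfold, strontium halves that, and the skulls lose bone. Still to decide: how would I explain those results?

Your macrophages will respond to whatever coats the titanium as well as to the metal. Bulk, non-sterile powder commonly carries endotoxin, which adheres tightly to the oxide surface. Autoclaving at 121 °C and washing in 75% ethanol kill bacteria, but neither reliably removes or inactivates it.

Very little would be needed. Macrophages respond to roughly 0.1–1 ng/ml of endotoxin, which at 0.1 mg/ml particles means only 1–10 ng per milligram of powder. That is plausible here, and would put 30–300 ng directly on each skull. Clean titanium can provoke inflammation and resorption, but usually much more weakly, and a twentyfold rise in TNF-α and IL-6 fits a bacterial stimulus well. Substantial IL-1β would add to the suspicion, since its release generally needs priming as well as particle uptake. Neither particle-free wells nor sham surgery separates the two causes, because the contaminant travels with the powder.

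Strontium could also halve cytokine output by reducing cell numbers, but a loss that large should show in your viability and strontium-only controls, so this is a lesser concern.

I would explain those results as a response to titanium plus adherent bacterial material, with endotoxin probably driving much of the cytokine rise and contributing to the bone loss. Strontium would have dampened that combined response, possibly by acting on endotoxin signalling. You could not yet say how strongly titanium itself acts, and the skull experiment says nothing about strontium because no mice receive it.

Before using mice, depyrogenate the powder with alternating nitric acid and alkaline ethanol washes, or dry heat at 250 °C, bearing in mind that both can alter the oxide. Assay the particles themselves for endotoxin with spike recovery, since supernatants miss bound material. Then compare original, cleaned and endotoxin-recoated particles, with and without strontium, ideally adding TLR4 inhibition. Expect a considerably smaller response from the cleaned powder.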